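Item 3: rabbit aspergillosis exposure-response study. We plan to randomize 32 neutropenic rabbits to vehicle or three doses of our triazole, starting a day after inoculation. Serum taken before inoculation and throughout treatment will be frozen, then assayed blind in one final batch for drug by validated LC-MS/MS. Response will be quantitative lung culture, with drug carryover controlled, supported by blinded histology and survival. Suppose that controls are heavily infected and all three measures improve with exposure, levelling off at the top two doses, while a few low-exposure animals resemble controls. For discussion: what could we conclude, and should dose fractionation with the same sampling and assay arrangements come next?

Heavy infection in the vehicle group would show that the inoculum took and that these neutropenic rabbits did not clear it unaided. Randomization makes the differences between dose groups attributable to treatment, while the serum measurements show how much drug each animal actually received systemically. A few low-exposure animals resembling controls would fit the bottom of an exposure-response curve and need no separate explanation.

The most obvious threat to a culture endpoint is residual triazole suppressing growth on the plate, but carryover is controlled. Colony counts can also misrepresent a filamentous fungus, because they depend on how hyphae fragment. That weakness is not shared by blinded histology or survival, so agreement among all three would be hard to explain as a culture artefact.

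On the exposure side, LC-MS/MS identifies the compound chemically, so any natural antifungal activity in serum would not be read as drug, and the pre-inoculation samples would reveal background interference. Frozen stability is an ordinary part of validation, and nothing stated suggests a problem. A single final batch prevents dose adjustment during the study, but none is planned, and it avoids variation between assay runs. Illness could alter clearance in individual animals, although that would not explain away a gradient across randomized doses.

The plateau needs modest wording. It could reflect maximal drug effect or the limits of the endpoints, and about eight animals per group will locate it only approximately. Moreover, on a single schedule, peak concentration, total exposure and time above the MIC rise together, so these data cannot say which drives efficacy. Fractionation separates them, and it is most informative where the response is still changing, since saturating regimens would tend to look alike.

The supported conclusion would be that the triazole reduces pulmonary infection and improves survival in an exposure-dependent way in this early-treatment model, with no further benefit detected at the highest dose. Dose fractionation should come next, using total daily doses on the rising part of the curve and the same sampling and assay arrangements.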